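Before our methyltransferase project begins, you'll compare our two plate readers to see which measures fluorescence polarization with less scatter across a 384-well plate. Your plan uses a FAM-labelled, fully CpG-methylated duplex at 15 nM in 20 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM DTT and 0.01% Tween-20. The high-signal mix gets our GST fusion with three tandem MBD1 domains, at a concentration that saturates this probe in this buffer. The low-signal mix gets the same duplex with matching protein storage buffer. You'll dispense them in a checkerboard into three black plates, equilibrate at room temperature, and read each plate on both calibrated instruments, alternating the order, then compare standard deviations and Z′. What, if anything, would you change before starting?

The quantity being compared is instrument scatter, and both readers will see the same wells on the same three plates. Pipetting errors, bubbles and plate defects are therefore largely shared. Alternating the order spreads bleaching and evaporation between instruments. Three plates leave that order slightly unbalanced, but brief reads of equilibrated samples should make the effect small.

The high and low mixes contain the same duplex and storage buffer, so glycerol and salt should not create a false polarization difference. Protein binding could change FAM brightness as well as tumbling, which would alter photon noise in the high wells. Both readers face that same change, however, and each mix gets its own standard deviation.

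Tandem MBD1 domains and GST dimerization could produce complexes of mixed stoichiometry. That would complicate an affinity measurement, but here I need only a steady high signal, and saturation is already specified in this buffer. The DTT should help keep the protein reduced, Tween should limit adsorption, and pH 7.4 suits fluorescein. A 15 nM probe should sit comfortably above background. No methyltransferase is present to change the probe between reads.

The checkerboard distributes both signals across edges and centre, so position cannot easily masquerade as a difference between mixes. It could expose optical cross-talk, but that is a real part of reader performance. Calibration should put the polarization scales on a common footing, and Z′ will reveal whether a smaller standard deviation merely accompanies a compressed window. Longer acquisition can also reduce scatter, so the result will apply to the settings used.

I would run the plan as written, simply recording the flash count and read time on each instrument so that the project uses the settings that were compared. I am confident this will give a fair comparison and reveal any practically important difference, although three plates may not separate two readers that perform almost identically.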